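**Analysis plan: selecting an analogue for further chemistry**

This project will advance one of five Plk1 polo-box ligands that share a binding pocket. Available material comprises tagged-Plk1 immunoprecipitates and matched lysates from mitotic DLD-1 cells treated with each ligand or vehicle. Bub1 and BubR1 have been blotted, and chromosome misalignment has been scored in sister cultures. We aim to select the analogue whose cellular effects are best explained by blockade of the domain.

**Primary endpoint.** Selection will rest on phosphorylated PBIP1/CENP-U, a self-primed partner. Cdk1-primed Bub1 and BubR1 can show noncompetitive losses of about a third to beyond half, notwithstanding nocodazole and okadaic acid, probably through reduced Cdk1 activity. Ranking on them could reward the analogue with the largest indirect effects.

**Calculation.** Background-corrected, slow-migrating PBIP1 will be divided by precipitated bait. F will be this value relative to vehicle, and misalignment will be plotted against 1 − F.

**Specificity.** Treatments will be repeated with a pocket mutant verified in vitro to bind phosphopeptide and resist every analogue. Losses from it will be classed as indirect or off-target.

**Priming.** Both PBIP1 forms will be quantified in lysates. Conditions that deplete the shifted form will be rerun with milder exposure.

**Decision.** We will favor the analogue whose wild-type F falls as misalignment rises, provided mutant F stays close to 1 and priming is preserved.

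**Uncertainty.** Because outside evidence is sparse and conflicting, the analyst should first compare all three partners on the mutant in DLD-1 cells.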